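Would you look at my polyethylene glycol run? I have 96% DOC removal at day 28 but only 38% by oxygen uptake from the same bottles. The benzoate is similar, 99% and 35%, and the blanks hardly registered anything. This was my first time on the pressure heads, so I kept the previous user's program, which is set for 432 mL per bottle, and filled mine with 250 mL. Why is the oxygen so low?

The volume setting is almost certainly the main cause. The heads measure pressure and convert it to oxygen uptake using the programmed fill. With 250 mL you had more headspace than the program assumed, so everything read low, including the blanks. The DOC results show that both compounds were removed well, and you can probably rescue the run.

1. Export the raw data before resetting the heads. Check for overrange flags or abruptly flat curves, since 432 mL is normally the setting for only 0 to 40 mg/L, and clipped readings cannot be corrected.

2. Measure the total bottle volume by weighing it full of water, allowing for the stirrer and absorbent holder. At 20 °C, the conversion is proportional to headspace volume divided by liquid volume, plus 0.03. Calculate that for both fills and multiply your blank-corrected results by the 250 mL value divided by the 432 mL value. This assumes the program had the right bottle size.

3. Check the result against benzoate, which should reach roughly 75 to 90%. For one-litre bottles the factor is a little over two, which would fit nicely. For standard 510 mL bottles it is about five, giving an impossible 175% for benzoate and 190% for PEG, so there would have to be a second error.

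4. If it overshoots, check the dose and spreadsheet. A mass weighed for 432 mL but put into 250 mL is 1.73 times as concentrated as intended, and your starting DOC will reveal that. Theoretical oxygen demand should be 1.67 mg/mg for sodium benzoate and about 1.8 for PEG. Check for a leftover dilution factor too.

Don't simply scale the results to make benzoate look right. If the numbers won't reconcile, run benzoate at 100 mg/L and blanks for a week, with 250 mL both filled and programmed, fresh CO2 absorbent and bottles at temperature before starting. Expect roughly 110 to 140 mg/L of uptake.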